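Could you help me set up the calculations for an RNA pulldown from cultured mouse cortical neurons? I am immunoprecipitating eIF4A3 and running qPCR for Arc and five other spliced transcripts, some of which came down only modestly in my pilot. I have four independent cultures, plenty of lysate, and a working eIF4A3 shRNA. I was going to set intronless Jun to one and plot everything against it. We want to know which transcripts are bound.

The most important change is to give each transcript its own background, measured in a control immunoprecipitation (IP). In human cells, eIF4A3 and Casc3 both crosslink to single-exon RNAs, although less than to spliced ones. Should Jun be fourfold above background in your neurons, a target with a real fourfold enrichment would plot at about one. Your modest targets are the ones you could lose.

1. Divide each lysate into an input, an eIF4A3 IP, and an IP with the same amount of matched IgG. Keep beads and washes identical.
2. Run all primer pairs on all three. Treat Jun and two more intronless mRNAs as test transcripts that may be weakly bound. Include no-RT wells, because their primers also amplify genomic DNA.
3. Work out percent input as 100 × f × 2^(Cq_input − Cq_IP). Here f is input volume over lysate volume per IP, so 20 µL against 400 µL gives 0.05.
4. Divide each amplicon's eIF4A3 percent input by its IgG percent input. Show both numbers, and do statistics on the log ratios from your four cultures.
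5. When IgG is too low to quantify, use the quantification limit and state that enrichment is at least the resulting value. Rank targets by percent input.
6. Repeat with your shRNA, confirming protein loss and normalizing each condition to its own input. Real signal should fall. This tests for antibody cross-reactivity, which IgG cannot reveal.

I cannot tell you how much Jun matters in mouse neurons. Human crosslinking does not establish the bias in your assay, and experience is mixed, with some intronless messages looking negative by qualitative RT-PCR. If Jun lies near IgG and is insensitive to knockdown, you have validated it for this protocol. Any target-to-Jun ratio you show should still be labeled as a preference for spliced RNA.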